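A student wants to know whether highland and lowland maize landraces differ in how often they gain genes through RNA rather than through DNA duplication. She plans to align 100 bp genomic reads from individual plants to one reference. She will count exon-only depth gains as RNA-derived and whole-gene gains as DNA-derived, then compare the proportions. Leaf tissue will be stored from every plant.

**1. What could distort her proportions?**

Intron-containing duplicates can show exon-only gains in short reads. Any that do so in maize would be miscounted as RNA-derived.

**2. How should she check?**

She should compare long-read intron coverage in the same carrier and noncarrier plants using NGM-LR, adding splice-aware GMAP because standard alignment can miss retrocopies.

**3. What should she count?**

Long-read excess throughout a gene counts as DNA-derived, excess only in directly joined exons as RNA-derived, and intron excess with joins as both. She should tally unresolved genes separately as amplified exons.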